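Finding no gene cluster in a deeply sequenced bacterial assembly, a quick reader declares it absent. At extreme GC content, though, assemblies begun from short reads can omit real clusters, possibly through library bias or repeat collapse.

Transfer RNA genes disappear from draft genomes too. Repeats longer than a read break the assembly, and the genes within them drop out at any depth. Both losses follow sequence, rather than true abundance.

**Exercise**

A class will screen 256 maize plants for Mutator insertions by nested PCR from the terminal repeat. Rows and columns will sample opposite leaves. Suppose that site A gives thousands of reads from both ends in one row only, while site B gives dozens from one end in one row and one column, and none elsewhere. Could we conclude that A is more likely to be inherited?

**Solution**

Ranking unlike sequences by their counts assumes equal recovery, and selective processing pushes some down regardless of their starting amounts. B's junctions resemble the lost genes, although PCR is involved here. That ranking would discard the better candidate.

Mutator junction yields differ by orders of magnitude, even within an insertion, probably reflecting repeat variants and flanks. Each insertion, however, performs much the same in different pools. Therefore ignore typical abundance, accept either end, and require signal above background in both independently sampled leaves. A is probably somatic. Call B germinal, and test it in the progeny of the plant at that intersection.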